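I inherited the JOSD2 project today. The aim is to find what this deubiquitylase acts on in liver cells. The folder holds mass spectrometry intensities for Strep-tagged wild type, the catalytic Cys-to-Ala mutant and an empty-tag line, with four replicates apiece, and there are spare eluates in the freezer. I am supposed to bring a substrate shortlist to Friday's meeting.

I should score wild type against the empty tag as a search in its own right, do the same for the mutant, and shortlist from both. Twofold enrichment at a 5% false discovery rate will do to begin with.

My instinct was to demand more signal with the dead enzyme, since it cannot cut and release anything. But it has to bind the substrate first. If it is already clutching free ubiquitin, it may never do so, and I would be deleting the very proteins I want.

So I will calculate log2(mutant/wild type), corrected for JOSD2 recovery, purely as an annotation. I must also stop the script from dropping rows that are complete for wild type and blank for the mutant.

I cannot assume JOSD2 is plugged, because that explanation is inferred from sparse evidence elsewhere. Tomorrow I will blot the spare eluates for mono- and di-ubiquitin. If those bands are strong only with the mutant, the wild-type-only rows go first. They remain candidates until I have confirmed binding and shown ubiquitin removal.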